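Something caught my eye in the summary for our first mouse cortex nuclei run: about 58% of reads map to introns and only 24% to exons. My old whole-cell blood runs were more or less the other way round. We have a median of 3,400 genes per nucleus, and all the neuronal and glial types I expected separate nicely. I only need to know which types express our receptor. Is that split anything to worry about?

No, that split is normal for cortex nuclei. Nuclei are rich in unspliced RNA, and neurons express many long genes with large introns, whereas whole blood cells contain mostly spliced mRNA. Your gene counts and clean separation indicate a good run.

When you look up the receptor:

- Make sure intronic reads were counted, which is the default from Cell Ranger 7 onward.
- Use a dot plot by cell type to see both the fraction of positive nuclei and average expression.
- Treat faint signal across all types cautiously, since ambient neuronal RNA often appears in glia.
- If the receptor is sparse, sum counts per type and normalize for depth before calling any type negative, as glia yield fewer transcripts.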